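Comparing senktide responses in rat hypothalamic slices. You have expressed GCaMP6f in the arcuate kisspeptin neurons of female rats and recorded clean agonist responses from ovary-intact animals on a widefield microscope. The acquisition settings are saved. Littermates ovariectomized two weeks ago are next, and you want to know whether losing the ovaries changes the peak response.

A comparison made with the saved settings could report the camera's ceiling as the neurons' peak. In mice, these cells can be several times brighter at rest after gonadectomy, without evidently more indicator protein or more frequent events. That evidence is limited to one reporter line, so test whether your rats behave similarly.

1. Apply your highest senktide dose to pilot slices from both groups. Inspect raw peak frames for pixels at the camera's maximum.
2. If one setting gives clear, unclipped signals in both, keep it. Otherwise, fix exposure and gain, and adjust illumination until the resting histograms match. Begin with the 90th percentile of pixel intensity below about 30% of the camera's range.
3. Measure and log the delivered power, because matching conceals any biological brightness difference.
4. Recheck the peaks and confirm that bleaching is comparable.
5. Calculate ΔF/F0 = (F − F0)/F0, where F0 is resting fluorescence. Remember that a higher F0 makes the same absolute rise look smaller.

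Repeat any clipped recordings, since normalization cannot restore a lost peak.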